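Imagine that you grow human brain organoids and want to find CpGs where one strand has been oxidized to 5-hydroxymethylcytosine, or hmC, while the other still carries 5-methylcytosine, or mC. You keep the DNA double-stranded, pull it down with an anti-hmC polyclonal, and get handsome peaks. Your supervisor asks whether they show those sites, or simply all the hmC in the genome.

They may show neither. An antibody can care about what sits across the helix, binding hmC/mC and hmC/hmC while hardly touching hmC/C, even when you add plenty. It would then miss some hmC and still collect more than one pairing. And if it ignores methylated DNA? That settles nothing, because mC can be a poor target and a helpful neighbour. We know this from only one polyclonal on short probes, and the mechanism is unknown, so test your own lot and sequence context.

First, make five labelled duplexes, identical except at their single CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Anneal with excess unlabelled strand, or leftover labelled strand may fool you. Include single-stranded hmC DNA as a positive control, since some antibodies bind single strands and fail on duplexes.

Next, mix about 0.75 nanomolar probe with a few micromolar nonspecific competitor duplex and antibody at 1:100 and 1:200. Leave it overnight at four degrees Celsius and run a cold native gel.

Then titrate, dividing shifted signal by shifted plus free. Look hardest at hmC/mC beside hmC/C. Each has exactly one hmC. If they differ while mC/mC stays essentially unbound, your antibody depends on the partner strand.

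Now choose your question. For hmC with any partner, denature before immunoprecipitation, include IgG, and accept that pairing information is gone. For hmC/mC itself, use the MECP2 methyl-CpG-binding domain engineered with K109T, V122A and S134N. It favours that pairing roughly fiftyfold over hmC/hmC and more than a hundredfold over hmC/C, but only about tenfold over mC/mC, which is abundant. So run a parallel capture on DNA treated with T4 beta-glucosyltransferase, which blocks binding to hmC/mC. True peaks should fade. Treat those that remain as possible background.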